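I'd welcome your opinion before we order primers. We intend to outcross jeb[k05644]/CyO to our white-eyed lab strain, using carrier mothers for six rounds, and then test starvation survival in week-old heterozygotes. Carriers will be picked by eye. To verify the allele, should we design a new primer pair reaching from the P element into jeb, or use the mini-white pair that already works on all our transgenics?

Design the new pair. The convenient assay detects the same thing that you are selecting for, so it isn't an independent check. Any test aimed at the inside of a mobile element says that the element is present somewhere. Once recombination can separate copies, such a test will approve the wrong one as readily as the right one.

In your case, eye pigment and the mini-white band would agree perfectly in a fly with no insertion in jeb. This stock can release a second, red-eyed insertion that masks the orange of the real allele. You could attribute its starvation response to reduced jeb, although that line actually has more jeb mRNA than normal. Both versions kill homozygotes, so lethality would mislead you too.

Use the new primers before committing to a line. Whenever age-matched females differ in shade, set up each kind separately, being sure to save the orange ones, and extract DNA after they have produced larvae. Run your old pair and a genomic control alongside, with the starting stock and lab strain for reference. Keep junction-positive lines until only one pigmented class appears, and check them again. A line with only the internal band is worth saving as an extra control.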